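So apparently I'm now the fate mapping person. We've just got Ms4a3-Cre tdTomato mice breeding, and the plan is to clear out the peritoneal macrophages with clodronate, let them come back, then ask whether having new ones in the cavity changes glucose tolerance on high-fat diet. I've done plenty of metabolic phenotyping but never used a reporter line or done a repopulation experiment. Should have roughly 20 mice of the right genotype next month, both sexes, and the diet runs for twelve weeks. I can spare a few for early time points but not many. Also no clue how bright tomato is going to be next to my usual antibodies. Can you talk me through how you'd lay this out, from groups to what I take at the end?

I'd compare clodronate with PBS liposomes, allow repopulation, then put both groups on high-fat diet. The catch is that i.p. clodronate also depletes liver and visceral fat macrophages, which affect glucose tolerance, so check those before crediting the cavity.

1. Use four reporters for early checks and eight per group for the diet, balanced by sex, litter and cage. Four per sex is underpowered, so add Cre-negative littermates for metabolism, aiming for 10 to 12 males per group, since they respond more strongly.

2. Pilot the dose in spare littermates. Try 12.5, 50 and 100 µl of 5 mg/ml clodronate liposomes, made up to 250 µl with PBS. Examine lavage, liver, omentum and fat at 24 to 48 hours, and choose the lowest dose that clears cavity macrophages. That limits inflammation, but still expect to lose most Kupffer cells, as liposomes drain into the blood.

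3. Inject at about eight weeks old and wait four weeks. Cull two reporters per group to check repopulation in cavity and liver, and that neutrophils have gone.

4. Run glucose tolerance tests before the diet and at weeks 6 and 11, with fasting insulin and weekly weights.

5. At the end, lavage first with 5 ml cold PBS containing 2 mM EDTA. Take blood, liver, gonadal fat, omentum and spleen for flow, saving plasma and fixed and frozen liver and fat.

6. Stain for viability, CD45, CD11b, F4/80, ICAM2, TIM4, MHCII, Ly6C, Ly6G and Siglec-F. Gate out granulocytes, which are also labelled. Gate Kupffer cells as F4/80-high, CD11b-intermediate without requiring TIM4, which replacements initially lack, and compare tomato-positive fractions, since normal counts can hide replacement. Tomato marks monocyte origin rather than arrival date, so controls will have positive macrophages too, especially males.

Tomato is very bright, so leave PE and PE-Texas Red empty and put dim markers on the violet or red lasers. Reporter blood makes a good compensation control, and its neutrophils should be nearly all positive.

If liver or fat macrophages are also replaced, as is likely, follow up any phenotype by transferring repopulated or control peritoneal macrophages into matched recipients, which tests the cavity's contribution more directly. Until then, attribute it to macrophage replacement across several tissues.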